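Can a boundary be trusted to do nothing?

The plastic film on an electron microscope grid is supposed just to carry specimens. Even after blocking on ice, however, it can hold microtubules once warmed. These touch nearby particles by accident and are scored as bound.

A lipid vesicle is supposed just to enclose the dye pyranine. Yet the trapped dye sheds protons under light more slowly than in open water, probably because it associates with the wall. Both measurements appear to be altered by an overlooked surface.

**Exercise**

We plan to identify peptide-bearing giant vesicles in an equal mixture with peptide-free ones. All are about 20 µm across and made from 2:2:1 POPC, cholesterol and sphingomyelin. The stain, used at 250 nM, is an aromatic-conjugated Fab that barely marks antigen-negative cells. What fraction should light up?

**Solution**

Answering "half" ignores the surface, where individually trivial attractions accumulate. Like microtubules on film, Fab can lodge where no target lies, so expect more than half, possibly all, with blank vesicles misidentified.

Aromatic conjugates can bind these membranes without epitope, probably because cholesterol's small headgroup leaves greasy sites exposed. Cells probably escape through their carbohydrate coat. Imitate it by making both populations from 38.8% POPC, 38.8% cholesterol, 19.4% sphingomyelin and 3% DSPE-PEG2000, in molar proportions. Before mixing them, adjust the PEG-lipid within 0 to 5 mol% to the minimum that leaves peptide-free vesicles at the unmodified Fab's background, and verify that peptide-bearing ones still stain.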